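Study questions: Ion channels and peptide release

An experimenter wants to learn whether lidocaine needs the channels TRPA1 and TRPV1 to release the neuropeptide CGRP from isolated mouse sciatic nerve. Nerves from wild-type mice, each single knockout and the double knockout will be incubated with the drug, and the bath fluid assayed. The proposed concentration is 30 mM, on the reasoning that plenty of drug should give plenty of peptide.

**1. What should the experimenter expect, and would it answer the question?**

The genotypes will look much alike, inviting the false conclusion that neither channel takes part. At 30 mM, lidocaine releases CGRP through a pathway that works without TRPA1 or TRPV1, so even double knockouts respond. Wild-type nerves, puzzlingly, release less than they do at 10 mM. The extra drug therefore costs both signal and contrast. In any receptor test of this kind, a control response that shrinks with dose, or a response in receptor-deficient tissue, should prompt a second look at the concentration.

**2. How should the experiment be done?**

The essential change is to stimulate with 10 mM. At that concentration, a nerve missing either channel retains only about a tenth of normal release, and a nerve missing both gives none.

Dissolve lidocaine hydrochloride in synthetic interstitial fluid at pH 7.4, using 2.89 mg/mL of the monohydrate or 2.71 mg/mL of the anhydrous salt. Undiluted 1% and 2% clinical solutions are unsuitable, as both are above 30 mM. Hold the nerves at 32°C, collect a five-minute baseline, and stimulate each nerve once for five minutes. Assay both samples and subtract baseline from stimulated release.

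**3. What must be checked before the remaining animals are used?**

A few wild-type and double-knockout nerves should be compared at 10 mM. Release should be strong in the former and almost absent in the latter, and otherwise the concentration needs recalibrating. A laboratory without double knockouts could try 10 μM BCTC plus 50 μM HC030031 on wild-type nerves, to block TRPV1 and TRPA1 respectively, although blockers give a less dependable answer. This experimenter has the mice, and so should do the genetic check and then compare all four genotypes at 10 mM.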